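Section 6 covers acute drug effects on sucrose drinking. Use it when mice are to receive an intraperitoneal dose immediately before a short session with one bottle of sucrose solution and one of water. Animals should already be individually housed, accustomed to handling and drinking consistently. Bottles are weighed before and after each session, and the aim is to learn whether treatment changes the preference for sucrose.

A rushed test can report anhedonia in mice that drank their usual sucrose. Unfamiliar injections, including saline, can increase water intake and so depress preference, calculated as 100 × sucrose / (sucrose + water). Budget about two weeks.

1. Measure both fluids over three or four uninjected sessions, subtracting empty-cage drip. Normal water intake is small enough for drips to distort it.
2. Inject vehicle immediately before sessions every day until dosing. Handling alone is insufficient, and alternate-day injections can leave the response intact.
3. Continue until water and preference are within uninjected ranges on three consecutive injected days. Sucrose, total intake and rest-day drinking can all look normal in unhabituated mice.
4. Use the closing vehicle sessions as baseline and retain a vehicle group, so that every comparison includes the injection.
5. Inspect both volumes first. Increased water across all groups points to the injection, so habituate further and retest.

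The three-day criterion is unvalidated, and evidence is limited to males drinking 10% sucrose for two hours. Check the vehicle response in each new setup.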